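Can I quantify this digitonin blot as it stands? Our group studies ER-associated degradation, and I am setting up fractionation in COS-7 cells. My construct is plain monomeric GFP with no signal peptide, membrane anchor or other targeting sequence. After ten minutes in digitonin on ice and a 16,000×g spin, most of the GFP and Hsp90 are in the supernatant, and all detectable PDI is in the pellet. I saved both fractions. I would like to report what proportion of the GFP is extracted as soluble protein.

Yes, you can use the two fractions you have. Correct each band for the cell equivalents loaded, make sure the exposure is within the linear range, and calculate supernatant / (supernatant + pellet).

That calculation becomes misleading when the protein has entered the ER and can be packaged for transport to the Golgi. Small vesicles do not pellet at 16,000×g, so their contents pass for cytosol, even on a blot with no PDI in the supernatant. For that kind of cargo, the number is only an upper bound until you clear the extract at 100,000×g, follow ERGIC-53 and check protease accessibility.

Your GFP has no targeting sequence. It is made on cytosolic ribosomes and is not delivered into the ER lumen, so it does not become cargo inside those vesicles. Ultracentrifugation would be addressing a source of error that your construct lacks. Hsp90 release shows that the plasma membrane opened, and PDI retention shows that the ER held. Go ahead and report the ratio as the proportion of GFP extracted in soluble form.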